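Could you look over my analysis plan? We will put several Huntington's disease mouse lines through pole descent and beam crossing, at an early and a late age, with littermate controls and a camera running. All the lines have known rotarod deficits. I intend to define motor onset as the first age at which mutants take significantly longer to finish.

That definition would miss impaired mice that finish early. Write a separate prediction for each line, age and task. Despite their rotarod deficits, BACHD mice can be faster on both tasks between 2 and 12 months. On the pole, N171-82Q mice can be faster when young and slower later, while heterozygous zQ175 mice tend to be slower at 6 months. Test for differences in both directions, and judge onset from time together with slides, falls and foot slips. These patterns have not held in every laboratory, so pilot your own equipment first.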